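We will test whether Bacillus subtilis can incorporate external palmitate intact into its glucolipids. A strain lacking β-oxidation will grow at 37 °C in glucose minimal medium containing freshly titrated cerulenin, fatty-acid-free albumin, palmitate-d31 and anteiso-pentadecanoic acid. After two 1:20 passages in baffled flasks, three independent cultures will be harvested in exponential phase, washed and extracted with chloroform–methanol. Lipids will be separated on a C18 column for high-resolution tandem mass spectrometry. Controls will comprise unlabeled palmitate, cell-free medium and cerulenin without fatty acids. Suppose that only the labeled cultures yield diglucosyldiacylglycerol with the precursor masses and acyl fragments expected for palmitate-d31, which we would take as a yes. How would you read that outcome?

The main alternative to intact incorporation is that the cells break palmitate down and reuse its deuterium. Your strain lacks β-oxidation and cerulenin suppresses chain elongation, but the argument holds even if those blocks leak. Recycled label would be diluted by hydrogen from glucose and water, giving a spread of lightly labeled chains. It could not plausibly rebuild a chain with 31 deuteriums. A precursor shift of about 31.19 Da per chain, with the matching acyl fragment or neutral loss, therefore points to the original palmitate.

Free labeled palmitate could survive the washes, and the cell-free control would not fully mimic its sticking to cells. However, carryover alone would not produce the diglucosyldiacylglycerol precursor. A cluster between free acid and that lipid in the ion source would have a different mass, and chromatography should separate the two anyway. Chemical acylation during ordinary chloroform–methanol extraction is also unlikely.

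The labeled and unlabeled lipids will not behave identically. Heavily deuterated species usually elute somewhat earlier on C18, so they may experience different ion suppression, and their uptake could differ slightly. That could bias a comparison of amounts, but it would not create the expected precursor and fragments. Likewise, cerulenin and supplied fatty acids make the membrane unusual, which would matter if you were estimating incorporation during normal growth. You are asking whether the cells can do it, and the anteiso supplement should help maintain fluidity. Exponential growth after two passages argues against the signal coming from dying cells.

I would read the outcome as a yes and go ahead as planned. I am confident that the risk of a false positive is small, and that this would show intact incorporation of external palmitate into glucolipid under these conditions.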